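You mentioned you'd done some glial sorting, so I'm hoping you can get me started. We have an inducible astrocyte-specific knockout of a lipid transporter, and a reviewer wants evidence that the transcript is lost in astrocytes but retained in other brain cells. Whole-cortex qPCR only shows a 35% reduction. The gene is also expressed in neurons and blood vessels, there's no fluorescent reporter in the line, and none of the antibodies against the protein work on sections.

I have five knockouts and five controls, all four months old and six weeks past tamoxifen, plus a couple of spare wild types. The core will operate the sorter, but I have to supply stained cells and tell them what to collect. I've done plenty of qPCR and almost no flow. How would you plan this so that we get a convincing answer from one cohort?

I'd sort astrocytes and comparison populations from each cortex for qPCR. Your 35% reduction could fit complete astrocyte loss.

1. Rehearse on the wild types, using papain dissociation and myelin removal. Prepare unstained, single-stain and fluorescence minus one controls.
2. Process genotypes in pairs. Fc block, stain for ACSA-2, CD31, CD45 and O4 for 20 minutes cold, wash, and add DAPI.
3. Request live singlets through a 100 µm nozzle, collecting astrocytes (ACSA-2 high, other markers negative), endothelium (CD31 positive, CD45 negative) and microglia (CD45 low). Aim for 20,000 each into lysis buffer. Exclude ACSA-2 intermediate events, using their distinct scatter as a guide, because their neuronal and endothelial RNA could make your knockout look incomplete.
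4. Assay within the floxed exon, checking purity with Aldh1l1, Cldn5, Cx3cr1 and Snap25. Tighten the gate during rehearsal if astrocytes retain Snap25 or Cldn5.

Adult neurons rarely survive dissociation intact, so freeze one hemisphere per mouse for RNAscope with cell markers, or BaseScope if the deletion is short.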